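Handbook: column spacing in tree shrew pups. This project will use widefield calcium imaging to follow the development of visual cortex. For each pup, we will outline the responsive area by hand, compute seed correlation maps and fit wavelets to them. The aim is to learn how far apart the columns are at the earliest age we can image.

1. Inspect the maps for repeating patches, because a fitted wavelength alone does not demonstrate columns. In young ferret imaging, even a uniform map yields a believable 0.9 mm, which is reason to check in tree shrews.
2. Fill each pup's outline with one constant correlation and fit it identically. This shows what your analysis returns without columns.
3. Compare real and uniform wavelengths with a paired test, because each pup has its own outline.
4. Quote a spacing only for patchy maps that depart from their uniform counterparts. Otherwise, record that spacing could not be established.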